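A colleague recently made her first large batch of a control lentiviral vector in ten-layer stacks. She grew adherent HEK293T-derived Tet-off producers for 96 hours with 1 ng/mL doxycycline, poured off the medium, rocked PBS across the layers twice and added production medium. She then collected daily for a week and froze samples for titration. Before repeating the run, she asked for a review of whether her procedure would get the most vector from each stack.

The main correction is to delete both PBS rinses. They look prudent, given that doxycycline is the repressor, but washed cultures tend to deliver less vector over a week and vary more between vessels. The likely cause is that liquid sweeping across weakly attached cells loosens them and shortens their productive run.

Ordinary feeding clears enough drug. The fraction remaining equals retained volume divided by the sum of retained and fresh volumes. For 25 mL retained and 1,400 mL added, that is under 2%, excluding drug within cells, with another exchange due a day later.

Next time she should drain gently, start a slow fill with warm, doxycycline-free complete medium immediately, and equalize the layers before incubating. She should discard the 24-hour medium and refeed, then harvest and refeed every day from 48 hours until cell loss is substantial. Polylysine coating is unlikely to help.

She should count detached cells and titrate every harvest, judging stacks by summed titer × volume per cm². The advice rests on limited evidence, so measuring her own gain would take replicate stacks induced both ways.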